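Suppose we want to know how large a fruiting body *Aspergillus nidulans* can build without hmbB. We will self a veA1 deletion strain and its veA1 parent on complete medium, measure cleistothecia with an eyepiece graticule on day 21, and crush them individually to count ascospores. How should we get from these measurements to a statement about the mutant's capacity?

Pour 40–45 mL of complete medium per 9 cm dish and leave the lids on but unsealed. This follows from how the numbers arise.

Each diameter reflects both genotype and culture conditions. On taped or ordinary unsealed plates, the mutant makes only barren or small, spore-poor cleistothecia, while the parent fruits normally. The ratio of mutant to parent therefore understates attainable diameter about twofold and spore content tenfold or more. Measuring more cleistothecia cannot recover a size class that never formed.

On deep, unsealed agar, a few reach normal size at the colony perimeter. So give both strains free colony edges, incubate at 37 °C in darkness, and search there. An overall mean would bury these few, so score them separately. Their spores remain poorly viable, so plate thousands of counted spores and divide colonies by spores plated.

Why depth helps is unsettled. It might restrict oxygen to an intermediate degree, or it might supply water and nutrients while the lid admits air. Neither explanation changes the recipe, so estimate capacity from the perimeter of deep, unsealed plates.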